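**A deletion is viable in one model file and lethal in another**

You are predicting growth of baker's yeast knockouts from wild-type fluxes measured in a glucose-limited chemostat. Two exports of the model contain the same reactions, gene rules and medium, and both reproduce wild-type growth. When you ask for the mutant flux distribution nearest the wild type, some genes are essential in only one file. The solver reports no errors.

**Likely cause.** Check for reactions whose coefficients differ by a constant multiple. Their fluxes differ inversely, which reweights any sum of absolute or squared flux changes. Standardizing on one file merely hides this arbitrariness.

**Fix.** Compare metabolite turnovers, which are unaffected by such multiples. After splitting reversible reactions into nonnegative directions, sum coefficient times flux over the reactions producing each intracellular metabolite. Minimize the total absolute departure from wild-type turnovers, keeping steady state, bounds and the knockout. With equivalent references, both files should give the same optimal distance and growth range.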